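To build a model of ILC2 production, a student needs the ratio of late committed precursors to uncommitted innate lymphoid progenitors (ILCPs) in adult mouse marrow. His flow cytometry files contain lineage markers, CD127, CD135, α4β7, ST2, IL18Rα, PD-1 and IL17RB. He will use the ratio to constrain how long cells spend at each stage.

Each observed count equals the true count multiplied by the fraction its gates retain. Therefore, observed ratio = true ratio × (late retention / ILCP retention).

ILCPs carry abundant α4β7, which drops as IL17RB rises. Requiring α4β7 thus shrinks the ratio and makes the late stage seem too brief. IL18Rα lasts until after ST2 appears, so selecting it preserves both stages.

It follows that he should leave α4β7 ungated, take Lin⁻ CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ cells, and divide PD-1⁻ IL17RB⁺ events by PD-1⁺ IL17RB⁻ events. Retention under an α4β7 gate is poorly quantified, but backgating measures it.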